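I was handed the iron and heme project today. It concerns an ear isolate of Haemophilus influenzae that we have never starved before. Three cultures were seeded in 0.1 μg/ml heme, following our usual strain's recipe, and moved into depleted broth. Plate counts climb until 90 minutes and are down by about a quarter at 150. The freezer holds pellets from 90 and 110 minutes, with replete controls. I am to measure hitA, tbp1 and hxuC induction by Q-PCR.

Curves like this probably arise because cells keep dividing on stored heme, which runs short before the plates show it. I am tempted to keep just the 90-minute pellets, but RNA can already be too erratic for Q-PCR at peak counts. That small, late drop puts both harvests in doubt, so I need to fix the seed culture first.

I will grow two-hour seeds at 37°C in brain heart infusion with 10 μg/ml NAD and 0.1, 0.5 or 2 μg/ml heme, expecting to need about 2. After washing, I will inoculate about 2 × 10⁷ CFU/ml into broth with NAD, 150 μM deferoxamine and no added heme, then plate half-hourly to 150 minutes.

The onset of the RNA trouble is poorly documented, so I must compare total RNA and target yields between independent cultures at both harvests. I will take the lowest dose giving sustained counts, consistent yields, steady ompP2, and targets that rise on depletion and fall on refeeding. Only then will I calculate induction against gyrA.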